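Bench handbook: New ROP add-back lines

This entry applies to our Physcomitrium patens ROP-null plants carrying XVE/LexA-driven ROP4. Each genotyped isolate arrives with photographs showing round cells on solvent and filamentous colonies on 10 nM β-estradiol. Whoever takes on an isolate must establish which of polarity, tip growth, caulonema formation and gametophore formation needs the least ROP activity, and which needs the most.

Put most of your doses below 1 nM.

1. Pour 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM plates, because tenfold steps can skip states only a doubling apart.
2. Include 1 µM, because some lines need it for full induction. If it adds expression or rescue, titrate between 1 nM and 1 µM.
3. Order processes by the dose at which each first appears, because low-dose transcripts may be too scarce to quantify.
4. Recentre each isolate with twofold steps, because this range comes from a single ROP2 construct.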